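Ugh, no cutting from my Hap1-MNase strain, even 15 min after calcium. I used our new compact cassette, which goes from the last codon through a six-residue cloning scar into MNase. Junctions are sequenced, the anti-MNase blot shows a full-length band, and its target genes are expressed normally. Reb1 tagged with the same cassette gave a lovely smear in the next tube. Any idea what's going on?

My best bet is that the linker is too short for Hap1. It has to carry MNase from the tagged terminus to the DNA, and six residues may not reach even when the factor binds normally. Hap1 binds DNA near its N terminus, far along the chain from your tag, whereas Reb1's binding domain lies toward its C terminus, so the same cassette could suit one and fail on the other. Reach is hard to predict from sequence, so a longer linker is the test.

1. Check that it really isn't cutting. Hap1 has far fewer sites than Reb1, so a working fusion may give no visible smear. Run qPCR across its CYC1 binding site on your zero and 15 minute DNA, normalized to an unbound region. Clear loss of template would justify a pilot library alongside free MNase, though qPCR can miss modest cutting.
2. Meanwhile, retag with the standard 3×FLAG-MNase cassette, whose epitope supplies most of a 33-residue linker. That's also the safer default for a shared cassette. A flexible glycine and serine rich linker of similar length is another option. Compare both strains at 0, 0.5, 1, 5 and 15 minutes, with Reb1 alongside, and use the 30 second sample for mapping sites.
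3. If that fails, put MNase on the N terminus, keeping the long linker and native promoter, and recheck target expression.

Before ordering primers, check your background. S288C derivatives carry a Ty1 insertion near the 3′ end of HAP1 that alters the C terminus, so design against the allele you actually have.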